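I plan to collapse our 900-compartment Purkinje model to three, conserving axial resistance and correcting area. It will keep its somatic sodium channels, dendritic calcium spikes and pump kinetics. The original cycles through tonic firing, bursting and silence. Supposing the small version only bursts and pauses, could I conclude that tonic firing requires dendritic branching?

You would be changing the spacing of two spike generators along with the branching. Reduced spacing can itself abolish a firing mode, probably because activity passes too readily between them. Here the soma would probably override the potassium current that holds back calcium spikes. Losing tonic firing is just what a short Purkinje model does, much as a short pyramidal model can lose bursting, so you could be blaming branches for an effect of length.

Separate the two by restoring length without branches, which extra membrane load cannot do. Join the soma to three collapsed cylinders through one active cylinder, starting at 400 µm by 3 µm. Vary its length at your axial resistivity, updating the area correction, and compare every mode with the original. If the whole cycle returns, your model doesn't need branching to fire tonically.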